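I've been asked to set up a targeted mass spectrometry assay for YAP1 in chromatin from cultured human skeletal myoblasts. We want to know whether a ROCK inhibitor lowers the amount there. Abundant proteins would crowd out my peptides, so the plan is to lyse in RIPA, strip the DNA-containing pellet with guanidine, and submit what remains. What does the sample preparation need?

A pellet assay only sees what survives the washes, and in these cells RIPA takes YAP1 out of the pellet. A sensitive spectrometer can't recover what I've poured away. Crosslinking with DSP keeps YAP1 there, so my most important step comes before lysis.

I'll rinse each 10 cm dish and give the intact cells 6 mL of 1 mM DSP in PBS for 30 minutes at room temperature. Then I'll quench for 15 minutes with 180 µL of 1 M Tris pH 8.0. A matched dish gets no DSP.

Now I can afford to be harsh. I'll extract in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, with RNase and protease inhibitors. After 10 minutes at 15,000 × g, the pellet gets five 400 µL PBS rinses.

To get YAP1 back out, I'll sonicate in 100 µL of that buffer minus guanidine, digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, and spin for 30 minutes at 20,000 × g. I should budget for only about half dissolving. I'll blot aliquots of both fractions in DTT sample buffer, which opens the crosslinks, and tell the facility about the DSP and detergents.

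Cytoskeletal and mitochondrial proteins will come along too, and DSP might catch YAP1 that was never bound. Any claim of binding will need a mock digest and ChIP-qPCR.

What if we only want to know whether the drug moves YAP1 out of the nucleus? Ordinary fractionation follows that in several cell types. Labs don't all get the same result, so I'd compare it with immunofluorescence and try DSP if clearly nuclear YAP1 came out soluble. But this job calls for stripped pellets, so I'm ordering DSP before I plate the cells.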